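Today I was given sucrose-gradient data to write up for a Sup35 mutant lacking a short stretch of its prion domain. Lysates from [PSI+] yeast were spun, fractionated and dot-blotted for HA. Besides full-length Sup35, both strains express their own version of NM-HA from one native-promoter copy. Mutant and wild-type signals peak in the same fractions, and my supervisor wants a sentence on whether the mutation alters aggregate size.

My sentence can only say that sedimentation was indistinguishable with NM-HA present. Even one matching, natively expressed copy of that fragment can remove a size difference inside the cell, before any centrifuge is involved. This is established for only one deletion, so I need to check ours. I will first fractionate fragment-free strains at equal Sup35 levels, probe with anti-Sup35 and base the conclusion on them. If we still want HA, I will tag matching full-length protein and require parallel gradients to preserve the untagged difference's direction and rough size.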